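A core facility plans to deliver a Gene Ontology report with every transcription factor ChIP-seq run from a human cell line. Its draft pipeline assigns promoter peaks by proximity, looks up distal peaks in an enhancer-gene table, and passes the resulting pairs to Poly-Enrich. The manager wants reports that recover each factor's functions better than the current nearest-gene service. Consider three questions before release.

**1. Which peaks disappear, and does it matter?**

Distal peaks without a supported link vanish. Unless they go to their nearest gene, the map offers no significant improvement over the current service.

**2. Should enhancers also be stretched to 1 kb to capture more peaks?**

No. Once leftovers are assigned, stretching damages results far more often than it improves them.

**3. What should the facility release?**

It should release a pipeline that preserves enhancer boundaries, applies supported links first, and assigns every remaining peak to the gene with the nearest start site.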